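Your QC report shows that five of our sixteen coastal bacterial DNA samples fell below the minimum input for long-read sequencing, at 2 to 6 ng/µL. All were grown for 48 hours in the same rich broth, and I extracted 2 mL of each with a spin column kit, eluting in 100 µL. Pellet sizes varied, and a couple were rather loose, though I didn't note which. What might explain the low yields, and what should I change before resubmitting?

Most likely, too few cells reached the columns. Coastal isolates grow to very different densities in one rich broth, especially if it lacks sea salts, and loose pellets are easily lost with the supernatant. Loose pellets can also indicate extracellular polysaccharide, which clogs columns. The third candidate is incomplete lysis, particularly if any of the five are Gram-positive.

To tell these apart, regrow the five alongside one that passed, noting the OD600, pellet appearance and Gram reaction or 16S identity. A small pellet points to low biomass, a slimy pellet or slow column to polysaccharide, and a good firm pellet with little DNA to poor lysis.

For weak growers, use Marine Broth and harvest 5 to 10 mL in late exponential phase. Aim for 1 to 2 billion cells, within your kit's limit, since overloading also reduces yield. For loose or slimy pellets, harvest younger cultures, spin at 10,000 × g for 10 minutes and wash once in sterile 3% NaCl. For Gram-positives, use 20 mg/mL lysozyme for 30 to 60 minutes at 37 °C before proteinase K.

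Elute in 50 µL of 10 mM Tris at pH 8 to 8.5, warmed to 55 °C and left on the column for five minutes. Mix gently throughout to preserve fragment length. Freeze a spare pellet of each so that, if one fails again, you can go straight to a high molecular weight kit, or CTAB extraction for slimy strains.

Your existing samples held about 200 to 600 ng each, so bead concentration may rescue the better ones for a low-input library, provided the DNA is intact. For a standard library, I would extract again.

Before resubmitting, measure by Qubit or a similar fluorescence assay, as NanoDrop often overestimates DNA. Check against the minimum on your report, but a useful target is at least 1 µg at 20 to 50 ng/µL, with A260/280 near 1.8 and A260/230 around 2.0.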